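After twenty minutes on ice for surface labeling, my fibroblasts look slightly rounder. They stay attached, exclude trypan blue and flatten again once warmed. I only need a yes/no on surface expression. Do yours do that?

Slight rounding is normal for fibroblasts on ice, because cold depolymerizes microtubules and the cell edges retract a little. Cells that stay attached, exclude trypan blue and flatten again are fine for a yes/no on surface expression, so carry on.

Keep them cold through labeling and washing to prevent uptake. Use PBS with calcium and magnesium, and pipette against the wall of the dish, since chilled cells lift more easily.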